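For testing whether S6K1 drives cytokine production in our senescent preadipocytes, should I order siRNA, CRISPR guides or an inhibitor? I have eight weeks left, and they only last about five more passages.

Order siRNA. It works in nondividing cells, uses no extra passages and separates S6K1 from S6K2.

Get two or three independent duplexes against RPS6KB1 and a nontargeting control. Start at 10 to 20 nM with RNAiMAX once senescence is established, and confirm at least 70% protein loss at 72 to 96 hours. Then collect 24-hour medium and RNA, normalising secretion to cell counts. Blot S6K1 itself, because S6K2 can maintain phospho-S6.

The other options fit particular needs:

- An inhibitor such as PF-4708671, at about 5 to 10 µM, is a useful second test of whether kinase activity matters, and your fallback if transfection fails. Off-target effects make it weak evidence alone. Don't rule out S6K1 without knockdown, either, since the S6K inhibitor LY2584702 can clear phospho-S6 yet barely lower IL1A and IL1B in RAS-senescent fibroblasts. Your drug and cells may differ.
- S6K2 siRNA is worth adding to the same order, since compensation could hide an effect unless you deplete both.
- CRISPR is better saved for immortalised or earlier-passage cells, as editing, validation and expansion could consume your remaining passages.

Allow two weeks for delivery and optimisation, four for three staggered inductions, and two for assays and repeats. Freeze spare vials and start a pilot induction now, so that senescent cells are waiting when the siRNA arrives. Include an untransfected well, because transfection itself can raise cytokines.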